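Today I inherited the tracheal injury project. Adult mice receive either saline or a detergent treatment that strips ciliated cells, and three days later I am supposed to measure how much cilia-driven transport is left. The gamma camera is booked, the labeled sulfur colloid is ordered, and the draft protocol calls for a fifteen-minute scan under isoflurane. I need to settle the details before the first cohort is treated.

What else could move my tracer? Exhaled air could. I should expect a breathing mouse to keep about half its clearance without ciliated cells, and about 80% with cilia that are present but immotile. Giving everyone isoflurane will not cancel that, and neither will subtracting a background, because injured airways depend on airflow far more than healthy ones do.

So breathing has to stop before the tracer goes in. I will overdose both groups with ketamine/xylazine, confirm death, and continue straight away on a fixed schedule, with each body level at 37°C and its airways intact. After placing alignment markers, I will slowly deliver about 150 nL (10 µCi) near the bifurcation and start the scan within about 30 seconds, with the stomach outside the field.

I will plot 100 × (1 − remaining counts/initial counts), fit roughly the first five minutes, and express the injured slope as a percentage of the saline slope.

Not every lab sees this pattern, so a pilot comes first. After death, known immotile animals should clear almost nothing and saline animals should approach live speed. Sluggish controls would send me looking for cooling, delay or cannula damage.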